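Dear colleague,

A mass spectrometrist would naturally assume that ammonium acetate, which gives beautifully clean spectra, is a fine medium for watching enzymes build iron-sulfur clusters. Yet it slows the assembly, possibly by competing for iron or for an enzyme's substrate site. Ammonium formate interferes less, but the spectra alone would never prompt the switch.

Any ingredient supplied in enormous excess can join in the chemistry, however weakly each molecule acts. With that in mind, I turn to your proposal.

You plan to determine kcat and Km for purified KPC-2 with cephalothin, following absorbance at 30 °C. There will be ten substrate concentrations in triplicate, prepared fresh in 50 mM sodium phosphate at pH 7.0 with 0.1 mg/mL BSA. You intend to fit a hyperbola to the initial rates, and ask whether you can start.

Please change one thing first. Your buffer, like their acetate, swamps the reactants and was chosen by custom. Your counterpart of the clean spectrum will be an excellent fit, because a competitor leaves the curve hyperbolic. You would obtain about the right kcat but too large a Km, and report a less efficient enzyme than you have.

In your case the competition is established. Phosphate inhibits KPC-2 with a Ki of about 7 mM, so 50 mM predicts up to an eightfold rise in Km. Inhibitor IC50 values suffer severalfold too.

Make up 10 mM HEPES and 150 mM NaCl at pH 7.0, keeping your BSA. Resist making the HEPES stronger, as that also raises Km. Before the full run, measure curves at 10, 30 and 100 mM buffer, with NaCl added to equalise ionic strength, and choose a concentration at which Km is scarcely affected.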